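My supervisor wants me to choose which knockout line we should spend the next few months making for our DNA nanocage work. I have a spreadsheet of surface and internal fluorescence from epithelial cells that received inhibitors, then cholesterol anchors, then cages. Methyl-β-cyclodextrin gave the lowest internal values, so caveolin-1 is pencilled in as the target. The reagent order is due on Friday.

That choice holds up only if cyclodextrin actually hindered entry. Pretreatments can reduce cage attachment despite synthetic anchors, and this drug may disturb cholesterol anchoring itself. I expect the surface column to be down too.

I'll subtract background and normalise both columns to vehicle for every drug. A pathway makes my shortlist if internal signal falls considerably further than surface signal. Matching declines won't justify a knockout. The evidence for such binding losses is limited, so before ordering I'll check binding at 4 °C and repeat with click anchors.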